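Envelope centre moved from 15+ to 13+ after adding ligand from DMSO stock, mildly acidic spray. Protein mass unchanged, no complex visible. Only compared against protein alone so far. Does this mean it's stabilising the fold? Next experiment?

Not on this evidence. My best bet is the DMSO, and your protein-only sample doesn't control for that. A few percent or less commonly lowers the charge of folded proteins, and in a heated source roughly 5 to 15% can take a couple of charges off even an acid-unfolded one. That second effect doesn't hold on every setup, so work out your final DMSO percentage and test it directly.

Run protein alone, protein with matched DMSO, and protein with ligand, keeping pH, concentration and source settings identical. Flush the line, since DMSO lingers, and repeat the first at the end to check for drift. If vehicle also gives 13+, you have your explanation. If only the ligand does, check whether it changes the pH, then titrate it at constant DMSO alongside an inactive analogue. Basic compounds can strip charge without binding, and acidic spray can break up a real complex, so its absence tells you little.

To look for binding, exchange into 100 to 200 mM ammonium acetate near pH 7 and try nanospray with 5 µM protein and 5 to 50 µM ligand. Use gentle source voltages and keep DMSO matched, ideally at 0.5% or less. Look for a saturable complex, as ladders of adducts at high ligand concentration suggest nonspecific association.

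For stabilisation itself, measure a thermal shift by DSF or nanoDSF in your normal buffer against vehicle. A reproducible, dose-dependent rise in melting temperature would be much better evidence. If the ligand interferes with fluorescence, use a CD melt with minimal DMSO, or DSC.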